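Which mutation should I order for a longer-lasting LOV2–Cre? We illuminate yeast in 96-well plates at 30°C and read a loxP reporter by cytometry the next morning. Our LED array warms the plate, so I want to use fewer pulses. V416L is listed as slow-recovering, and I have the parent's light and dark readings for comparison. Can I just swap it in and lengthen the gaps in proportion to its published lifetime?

Your cytometer counts every cell that inherited an excision, whether it happened under the LEDs or during the overnight preculture. That matters because recovery mutations, both slow and fast, frequently impair dark caging. I would expect V416L to leak, and a bright plate could then look like successful retuning.

Order several substitutions. Give each one, and the parent, an exposed well and a shielded well with the same growth history and temperature. Keep only those that stay quiet when shielded and respond when exposed. Find the highest conversion your strain can reach, then list the dark fraction next to (light − dark)/(ceiling − dark).

Do not scale the gaps from the published lifetime, since a large change in the free domain can become a small one in the enzyme. Compare survivors with the parent at 10- and 60-second periods and 10–50% illumination, and lengthen the gaps only while induction holds up.

Not every lab sees these problems, and the evidence comes mainly from one fusion, so trust your own shielded wells.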